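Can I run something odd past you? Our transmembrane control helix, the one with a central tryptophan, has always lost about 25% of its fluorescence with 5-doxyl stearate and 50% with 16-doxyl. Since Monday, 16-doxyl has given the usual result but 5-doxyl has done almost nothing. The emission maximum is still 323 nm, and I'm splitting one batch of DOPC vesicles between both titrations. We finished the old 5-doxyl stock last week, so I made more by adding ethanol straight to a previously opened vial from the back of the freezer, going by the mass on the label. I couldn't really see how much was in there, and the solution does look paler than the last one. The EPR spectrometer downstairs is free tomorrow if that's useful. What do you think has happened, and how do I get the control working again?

Your new 5-doxyl stock is almost certainly too weak. Most likely the opened vial held much less than the label said, although the nitroxide may also have degraded. Either would explain the paler colour. The unchanged 323 nm maximum and normal 16-doxyl result show that the helix and vesicles are fine.

Do take the EPR slot. Dilute both stocks to a nominal 100 µM in ethanol and record them in matching capillaries with identical, non-saturating settings. Compare double integrals, since peak heights depend on linewidth. The ratio gives your active concentration relative to the good 16-doxyl stock, and a fresh TEMPOL standard will make it absolute. In the unlikely event that they match, check the vial's identity and your dilutions.

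If the stock is only moderately weak, you can dose by measured spin concentration for now, keeping ethanol below about 1%. The lasting fix is a fresh vial, because degraded material adds fatty acid without quenching. Dissolve a known amount (3.85 mg/mL gives 10 mM) and store tightly sealed aliquots in the dark at −20 °C or below.

Once the control is back near 25% quenching, repeat any 5-doxyl measurements made with the suspect stock.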